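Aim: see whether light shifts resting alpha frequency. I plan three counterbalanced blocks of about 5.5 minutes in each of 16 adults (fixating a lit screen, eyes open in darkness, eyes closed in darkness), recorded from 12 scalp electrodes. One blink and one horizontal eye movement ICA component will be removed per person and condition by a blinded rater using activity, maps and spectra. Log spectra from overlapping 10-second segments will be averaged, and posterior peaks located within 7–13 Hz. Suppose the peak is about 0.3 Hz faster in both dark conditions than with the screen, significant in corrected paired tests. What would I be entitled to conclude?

I could conclude that posterior resting alpha peaks about 0.3 Hz faster in darkness than during fixation of a lit screen, and that the shift does not require closing the eyes. It is a small within-person effect of visual condition, consistent with light input slowing the rhythm, with "light" here meaning viewing this screen.

The eyes-open dark block carries the argument. It shares open eyes with the screen block and darkness with the eyes-closed block, and its frequency follows the darkness. Counterbalancing keeps time in the session from lining up with condition. Ten-second segments give 0.1 Hz bins, so the shift spans about three bins, and over five minutes of data per block should give stable peaks. The tests are paired, so the much larger differences between people drop out.

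Could cleaning each condition separately have produced the shift? Removing an ICA component applies a fixed spatial filter, which cannot change the frequency of an oscillation. It could move the measured peak only by preferentially removing a slower or faster alpha source that contributes substantially at the back of the head. With 12 electrodes the separation will be imperfect, but blink and horizontal eye movement components are strongly frontal, dominated by low frequencies and weakly weighted at posterior sites. The rater sees maps and spectra, where a posterior alpha component would be obvious, and is blind to condition and removes the same number each time. Any leakage would also have to favour the same side of the peak across participants, and do so similarly in two dark conditions with quite different eye activity. A slight change in amplitude is plausible, but a consistent 0.3 Hz displacement is not.

The cleaning can stay as planned, and I would report the shift with its confidence interval for each dark-versus-screen comparison.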